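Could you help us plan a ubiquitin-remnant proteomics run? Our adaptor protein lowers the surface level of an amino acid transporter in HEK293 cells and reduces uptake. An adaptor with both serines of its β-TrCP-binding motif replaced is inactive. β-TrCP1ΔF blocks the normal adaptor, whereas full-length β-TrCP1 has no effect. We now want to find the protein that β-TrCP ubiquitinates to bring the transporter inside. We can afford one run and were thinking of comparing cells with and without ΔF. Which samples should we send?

Hold the booking until you know that this effect needs β-TrCP. Replacing the serines and adding ΔF both make the same site unavailable to anything that binds there. Your full-length control cannot exclude that explanation, because matching expression need not mean matching occupancy. You could spend the budget seeking a substrate unrelated to transport.

1. **Run a pilot.** Silence β-TrCP1 and β-TrCP2 singly and together with independent siRNAs. Quantify depletion, preferably as protein, and confirm that TNF-induced IκBα degradation fails. If the adaptor stops working, rescue it with siRNA-resistant receptor. If it keeps working, the question stays open, because it may need less ligase than IκBα turnover does.

2. **Build the decisive lines.** Put most of your effort into a verified knockout of both paralogs and a matching add-back. Use inducible deletion if growth suffers.

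3. **Test nine conditions.** Put vector, normal adaptor and mutant adaptor into parental, knockout and add-back cells, checking for comparable expression. Measure uptake, surface transporter and total transporter separately.

4. **Normalize within each background.** Calculate R = readout with adaptor / readout with vector, in the pilot too. Losing the ligase can shift the baseline by itself. Compare R with one, meaning no effect, and with R in control cells.

5. **Choose the samples.** If knockout moves the normal adaptor's R to the mutant's value and add-back restores the difference, send replicates of knockout and add-back cells expressing each adaptor. Prioritize ubiquitination sites that need both the receptor and the motif. If the normal adaptor keeps an advantage in the knockout, consider spending the run on normal versus mutant pull-downs from those cells to look for another partner.

The precedent here is narrow and contested. Vpu's action against tetherin can outlast siRNA yet largely disappear with knockout, and nobody has explained why labs differ. Your own nine conditions should determine the purchase.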